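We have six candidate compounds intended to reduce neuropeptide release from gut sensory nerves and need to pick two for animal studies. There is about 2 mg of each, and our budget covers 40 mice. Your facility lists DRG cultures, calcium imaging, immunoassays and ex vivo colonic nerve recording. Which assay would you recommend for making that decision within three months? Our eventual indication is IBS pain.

I'd measure capsaicin-evoked CGRP release from isolated mouse colon by immunoassay. It tests your intended mechanism in the right tissue, and CGRP is easier to detect than substance P. Each colon gives about four segments, and 2 mg is ample, typically making around 0.5 mL of 10 mM stock.

- In weeks 1 to 3, use six mice to find a submaximal stimulus, starting around 0.3 µM capsaicin. Confirm that calcium-free buffer suppresses release.
- In weeks 4 to 8, use 16 mice to test all six compounds at roughly ten times their cellular IC50, preincubating for 30 minutes. Give every mouse a vehicle segment and rotate positions, yielding eight segments per compound.
- In weeks 9 to 12, use 12 mice for concentration responses on the best three, including a KCl stimulus to distinguish general release inhibition from TRPV1 block.

That leaves six spare. Choose on potency and maximal inhibition, with solubility and stability as tiebreakers, and check that the compounds don't interfere with the immunoassay.

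If the colon signal is too small, or those 40 mice must also cover the animal studies, measure release from DRG cultures, which needs fewer animals but is less gut-specific. Calcium imaging can miss compounds acting on exocytosis. Nerve recording is slow for ranking six, but would be a good follow-up on your two winners. Use sensitised colon or slow, high-pressure distension (to 120 mmHg over about ten minutes), since standard brief ramps in healthy colon probably release too little peptide to show an effect. Include an NK1 antagonist to check that your stimulus recruits substance P.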